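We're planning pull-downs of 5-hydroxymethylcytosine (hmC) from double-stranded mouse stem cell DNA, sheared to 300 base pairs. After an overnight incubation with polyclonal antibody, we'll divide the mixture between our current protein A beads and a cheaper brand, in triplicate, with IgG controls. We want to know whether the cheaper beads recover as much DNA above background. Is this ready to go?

You have one antibody facing a mixed population of targets, and anything outside its range will go unrecorded. Contaminant lists drawn from bacterial work have that weakness, letting archaeal contaminants slip by unnoticed. With hmC, one polyclonal binds the base opposite methylcytosine or another hmC, but barely opposite plain C, despite passing a methylation-only control. Yours may well leave some hmC behind.

To mislead you, though, that preference would have to differ between your groups or enter a claim about hmC content. Your tubes all come from a single binding mixture. The antibody has made its selection before either bead arrives, and both brands are offered the same complexes, which they grip by the antibody's constant region. Go ahead as written, subtract each brand's IgG background, and compare the yields.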